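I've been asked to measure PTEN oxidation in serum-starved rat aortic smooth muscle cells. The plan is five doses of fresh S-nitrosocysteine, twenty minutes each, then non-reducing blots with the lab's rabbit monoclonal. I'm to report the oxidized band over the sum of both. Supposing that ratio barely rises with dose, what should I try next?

Before raising the dose, I should notice that one binding event is doing all my counting. Anything that loses the feature being recognised is booked as nonexistent. RNA–DNA hybrids get undercounted that way when they are scored by nuclease digestion: some survive, probably thanks to a stable fold in the displaced strand.

My equivalent of those survivors would be oxidized PTEN. S-nitrosocysteine can make a form that the monoclonal barely picks up, probably because its epitope is covered. A flat ratio could therefore conceal substantial oxidation, and I'd wrongly call the treatment ineffective.

So I'll first measure the reduced band against total protein, and plot its percentage loss from the untreated value. Next I'll give thirds of each SDS lysate vehicle, 20 mM DTT or 20 mM ascorbate, for 30 minutes at 25°C in the dark. The DTT lanes should be level across doses. If DTT restores the band and ascorbate fails, despite working on a known S-nitrosothiol, I'll report reversible oxidation consistent with a disulfide.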